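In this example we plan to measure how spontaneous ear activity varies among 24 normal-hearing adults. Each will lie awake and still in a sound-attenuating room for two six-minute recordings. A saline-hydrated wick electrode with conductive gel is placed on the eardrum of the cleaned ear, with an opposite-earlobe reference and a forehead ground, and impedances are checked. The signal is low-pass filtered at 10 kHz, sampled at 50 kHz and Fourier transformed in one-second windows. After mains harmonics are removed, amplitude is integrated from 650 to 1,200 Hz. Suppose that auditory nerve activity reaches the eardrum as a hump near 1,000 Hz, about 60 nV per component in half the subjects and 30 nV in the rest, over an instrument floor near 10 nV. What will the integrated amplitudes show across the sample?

Your one-second windows give 1 Hz spacing, so the band contains about 550 components, slightly fewer after removing mains harmonics. Each recording provides 360 windows, enough for a stable spectrum provided you average magnitudes or powers, since the activity has random phase. The filter and sampling rate comfortably preserve this band.

The noise floor will contribute to the integral, so it is worth checking whether it could hide the difference. Independent signals add in power, which turns 60 and 30 nV over a 10 nV floor into about 61 and 32 nV. That barely changes the twofold ratio. Background at the electrode would need to reach several tens of nanovolts, or vary widely between people, to blur the groups seriously. A poor eardrum contact could do that in an individual, but your hydrated wick and impedance checks make it unlikely across the sample.

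Jaw muscle activity could also reach the electrode. However, most of its power lies below a few hundred hertz, with a declining tail through your band, so it would not naturally form a hump at 1,000 Hz. To bring a 30 nV subject up to the higher group, it would need to add roughly 50 nV per component throughout the band. That is plausible during clenching or swallowing, but unlikely for six minutes in someone lying relaxed, and it would be obvious at lower frequencies.

You should therefore see two clusters of about 12 people, both clearly above the floor, with one nearly twice the other and each person's two recordings agreeing closely. If the stated heights held across the band, the summed amplitudes would be roughly 33 and 17 µV, against 5.5 µV for the floor alone. Because the hump tapers, the actual sums will be somewhat lower and the ratio a little under two, but the split should remain clear.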